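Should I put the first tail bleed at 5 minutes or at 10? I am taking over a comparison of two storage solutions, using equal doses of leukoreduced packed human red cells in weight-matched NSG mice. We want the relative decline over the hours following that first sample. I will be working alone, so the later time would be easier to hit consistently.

I need to fix one baseline time and keep it for every mouse. An early reference can mislead with unwashed, leukocyte-enriched whole blood, whose red cell frequencies can go on rising for hours in these hosts. My cells are leukoreduced and packed, so they simply decline, and either time is acceptable. Loss before the first sample is outside our question.

I will use 10 minutes because I can hit it reliably, divide later readings by that value, and report relative survival together with the raw frequencies.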